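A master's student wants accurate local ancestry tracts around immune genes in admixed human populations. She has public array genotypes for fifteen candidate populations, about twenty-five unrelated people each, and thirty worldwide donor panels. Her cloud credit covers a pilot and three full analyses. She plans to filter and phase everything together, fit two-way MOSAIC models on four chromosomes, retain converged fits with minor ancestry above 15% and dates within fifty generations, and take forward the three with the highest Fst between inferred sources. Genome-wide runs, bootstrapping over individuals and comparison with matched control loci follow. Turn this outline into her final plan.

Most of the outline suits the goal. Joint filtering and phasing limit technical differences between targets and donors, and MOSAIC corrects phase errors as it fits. It learns each source as a mixture of panels, however, so what happens when the two mixtures look alike? There would be little to distinguish their tracts, however divergent the real ancestors were. This makes donor coverage worth checking, but cannot tell us how badly Fst will rank her candidates. That has had to be measured experimentally. On limited evidence, source Fst barely tracks expected accuracy, panel contrast does modestly better, and the model tends to overrate itself when donors are poor.

The final plan keeps the joint phasing, pilot and eligibility filters but changes the selection. She should estimate each panel's Fst to both reconstructed sources, divide the squared difference by the mean of the two, and average across panels. A comparatively low value warns that her donors may not separate the sources. The three candidates strongest on both this contrast and expected r-squared get the genome-wide runs, followed by bootstrapping and the matched control comparison.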